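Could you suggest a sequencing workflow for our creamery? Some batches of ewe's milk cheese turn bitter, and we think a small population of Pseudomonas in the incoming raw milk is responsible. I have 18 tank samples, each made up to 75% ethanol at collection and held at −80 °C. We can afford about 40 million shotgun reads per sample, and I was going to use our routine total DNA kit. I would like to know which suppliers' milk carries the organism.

A total extract will probably give over 95% sheep reads, so begin by selectively lysing the sheep cells and digesting their DNA. Ethanol might seem to leave bacteria too leaky for this, but enough of their DNA can stay protected to improve detection.

1. Mix 4 mL of thawed sample and pellet it at 16,000 × g. Remove all the supernatant and resuspend in 200 µL of PBS.
2. Complete HostZERO depletion, then bead beat for 3 minutes at 50 Hz in a precooled mill and finish the extraction.
3. Sequence, classify with Kraken2, and confirm hits with BLAST.

Support for ethanol tolerance is narrow and does not yet cover Pseudomonas. First process split samples with and without depletion, including unspiked milk and milk spiked before adding ethanol. Continue if target reads per million rise and clearly exceed background.

Sequence a blank for each kit as well. Pseudomonadaceae DNA occurs in reagents and can look just like successful enrichment, so implicate a supplier only when the signal stands well above those blanks.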